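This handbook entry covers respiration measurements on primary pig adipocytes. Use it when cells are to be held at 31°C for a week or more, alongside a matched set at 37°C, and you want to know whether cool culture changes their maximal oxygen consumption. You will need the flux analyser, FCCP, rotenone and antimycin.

The usual practice is to run everything at 37°C, but equal maxima there can conceal a difference. Cool-adapted adipocytes derived from mouse mesenchymal stem cells exceed controls in a 31°C assay and merely match them at 37°C.

1. Run both culture groups at 31°C and at 37°C, because the standard temperature alone cannot reveal this pattern.
2. Titrate FCCP in all four combinations, since one dose could limit the response.
3. Subtract the rate left after rotenone and antimycin, as it may differ between groups.
4. Compare groups within each assay temperature, so that culture history is the only difference. Acute cooling slows the controls and could widen the gap at 31°C.

Is the extra run certain to uncover a higher maximum? No. It does in those mouse cells, but whether pig cells behave alike is an open question that this comparison tests.

If titration brings out the gap at 37°C, change the dose. If the temperatures agree, use one. If only 31°C shows a gap, retain both and report each maximum with its assay temperature.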